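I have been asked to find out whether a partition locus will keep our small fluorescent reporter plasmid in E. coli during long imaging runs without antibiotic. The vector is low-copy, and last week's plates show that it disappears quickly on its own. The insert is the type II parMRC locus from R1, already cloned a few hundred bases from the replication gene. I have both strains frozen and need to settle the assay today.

An insert that close to the replication gene makes me pause. With a type IA cassette, ParB would load at parS and could spread for kilobases, silencing the backbone and disguising good partition as failure. I would then flank the cassette with lac operators and put lacIq on the plasmid, since operators need plenty of LacI to act as barriers.

But this is parMRC. ParM forms actin-like filaments, and ParR assembles into a local complex on the parC repeats. There is no ParB traveling into neighboring genes, so I have nothing to confine. I will use the construct as it stands.

I will start three independent cultures of each strain under selection, wash out the antibiotic and passage them in parallel. A thousandfold dilution followed by full regrowth gives about ten generations. At 0, 20 and 40 generations, I will plate on nonselective agar and divide fluorescent colonies by total colonies. Replica plating onto antibiotic will check that fluorescence tracks the plasmid. If retention clearly exceeds that of the empty vector, I will try the construct under our imaging conditions.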